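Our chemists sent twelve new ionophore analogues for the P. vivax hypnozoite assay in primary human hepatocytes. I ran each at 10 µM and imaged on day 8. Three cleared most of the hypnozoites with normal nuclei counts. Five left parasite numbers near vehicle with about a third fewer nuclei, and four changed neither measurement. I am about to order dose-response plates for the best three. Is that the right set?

Add the five that reduced the nuclei. Hypnozoites disappear from images only when cleared, and injured hepatocytes often seem unable to do this. Counts can drop at a safe dose and rebound at a toxic one, so those five could include a potent analogue. Try them at 1 and 0.1 µM, recounting nuclei, and give full curves to any that inhibit. Believe only repeatable inhibition without host loss. Most may be nonselective, and the mechanism is unproven, so check that any rebound begins where the hepatocytes start to suffer.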